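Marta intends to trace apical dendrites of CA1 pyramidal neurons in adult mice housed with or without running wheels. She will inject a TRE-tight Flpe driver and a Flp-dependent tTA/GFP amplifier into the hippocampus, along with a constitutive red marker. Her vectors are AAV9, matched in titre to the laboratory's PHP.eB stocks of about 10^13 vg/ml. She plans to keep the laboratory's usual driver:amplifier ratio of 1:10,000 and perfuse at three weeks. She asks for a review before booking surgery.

Marta's ratio is suitable. A borrowed dilution becomes a concern when the experiment moves to another region, since equal sparseness can require very different amounts of driver. Purkinje cells injected with PHP.eB, for example, are sparse at around 1:30, and a hippocampal mixture might leave too few of them to trace. A cerebellar project would call for a driver series before the main cohort.

Her target, however, is CA1, the region that high dilutions suit. The capsid is the one detail that might give a reviewer pause, but titre-matched AAV9 behaves much like PHP.eB there, with driver dose controlling density in the same way. At 1:10,000 she can expect a few percent of infected cells to light up. Her recombinase, promoter, species and survival time are also the ones to which that range applies.

She should count green cells against red ones as routine, and look away from the injection centre if arbors overlap there. She needs no extra regional pilot and should book the surgery with the mixture as planned.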